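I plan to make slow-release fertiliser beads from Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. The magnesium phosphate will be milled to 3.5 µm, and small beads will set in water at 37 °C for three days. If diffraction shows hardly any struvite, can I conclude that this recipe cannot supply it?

You would be judging a recipe at one intense level of processing. Yields often turn downward at such extremes because a competing process takes over. Loading more transcription factor onto DNA, for example, can capture less of its partner protein, possibly because escaped factor holds the partner in solution.

Your excess would be milling, and you could discard a workable recipe. In glycerol pastes, finer powder leaves conversion about the same while nearly eliminating struvite, with six crystal waters, in favour of dittmarite, with one. Fines probably hinder water entry, even in small specimens.

Before concluding anything, make beads from powder near 13 µm. If they are hard to dispense, replace about a quarter of it with your fines, at some cost in struvite. Quantify both hydrates by Rietveld refinement after three and seven days.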